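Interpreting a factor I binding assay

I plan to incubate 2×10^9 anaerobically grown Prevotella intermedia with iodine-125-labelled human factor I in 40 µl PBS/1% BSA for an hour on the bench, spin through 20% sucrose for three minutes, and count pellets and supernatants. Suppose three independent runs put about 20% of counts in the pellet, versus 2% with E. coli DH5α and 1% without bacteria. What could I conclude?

Counts can reach the pellet by binding to cells, by sedimenting on their own, or by travelling in trapped liquid. The bacteria-free tube puts tracer aggregation and tube carryover at about 1%, and E. coli shows that adding a bacterial pellet raises this only to 2%.

That background need not cancel exactly, because P. intermedia may differ from DH5α in cell size, clumping and surface polysaccharide, and so carry more liquid. However, explaining the extra 18 percentage points would require about 7 µl of the original 40 µl to pass through the sucrose unexchanged. The whole pellet should occupy only roughly a few microlitres, with just part of that being liquid between cells, and the cushion strips much of it away. Unequal trapping might add a point or two, but is very unlikely to give a tenfold difference. The large excess of BSA also limits general protein stickiness.

Oxygen is another unequal influence, since it stresses an obligate anaerobe while leaving E. coli largely unaffected. The control therefore cannot cancel it. Yet binding to existing surface molecules needs neither growth nor viability, and an hour in air is much more likely to stall metabolism than to dismantle the envelope. To produce a false positive, exposure would have to create nearly all the binding sites in a dense suspension at room temperature. Nothing given points to such extensive change.

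The supported conclusion is that this P. intermedia strain binds human factor I under these conditions, capturing about 19% of the added label after subtracting the blank, compared with about 1% for DH5α. Because purified protein was used, added serum components are not needed for the association. The result does not yet establish affinity, a particular receptor or retained enzyme activity. Competition with unlabelled factor I and a cofactor-dependent C3b or C4b cleavage assay would address specificity and function.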